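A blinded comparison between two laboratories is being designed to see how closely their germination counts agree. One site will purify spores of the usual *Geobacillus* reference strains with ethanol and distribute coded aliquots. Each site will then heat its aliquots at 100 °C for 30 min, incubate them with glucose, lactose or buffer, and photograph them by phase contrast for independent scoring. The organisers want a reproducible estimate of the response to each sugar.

**1. If both sites find almost no germination, does their agreement show that the sugars are ineffective?**

No. In *Geobacillus*, ethanol purification followed by heat activation essentially abolishes germination in glucose and lactose. Both sites would share that handling, so they would agree on a suppressed response. Blinding guards against biased scoring, but cannot correct a treatment applied to every tube.

**2. Would removing the heat leave the spores unactivated?**

No. Ethanol is itself an activator. One water wash, 1 h in 50% ethanol at 25 °C and four further water washes are sufficient. The alternative is four water washes with no ethanol, 30 min at 100 °C and 15 min on ice. These routes give comparable, though not always complete, germination.

**3. What should the shared protocol say?**

It should assign activation to one site only. The supplying laboratory uses the ethanol route without Tween and marks the aliquots as already activated. Both laboratories skip the heat shock and incubate directly with 100 mM sugar or buffer for 4 h at 55 °C before imaging.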